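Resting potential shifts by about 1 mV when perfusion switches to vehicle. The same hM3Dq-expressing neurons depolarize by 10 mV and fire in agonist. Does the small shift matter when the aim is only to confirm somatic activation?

No, it doesn't matter for that purpose. A 1 mV shift is within the ordinary drift of a whole-cell recording, and a small change in flow, temperature or bath level at the switch can easily produce it. A 10 mV depolarization with firing in the same neurons is clear somatic activation.

Measure the potential over matched windows, such as the last minute of baseline, vehicle and agonist, excluding spikes. Then report the paired comparison of agonist against vehicle, with the numbers of cells and animals, and carry on.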